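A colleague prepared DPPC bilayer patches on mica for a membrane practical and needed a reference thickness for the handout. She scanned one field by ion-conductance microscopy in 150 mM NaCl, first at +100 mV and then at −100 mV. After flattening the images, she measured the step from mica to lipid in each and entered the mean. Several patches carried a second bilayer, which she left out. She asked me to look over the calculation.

The mean probably overstates the thickness by several nanometres. Pipette standoff is largest over nearly neutral surfaces such as DPPC and smaller over strongly charged ones of either sign, including mica, so averaging polarities preserves an offset. Subtracting her two heights gives a nearly linear measure of charge contrast instead.

She should measure the omitted bilayer-to-bilayer steps, where standoffs cancel, after confirming that they vanish in the difference image. Height above mica requires a modelled standoff correction for her pipette, or atomic force microscopy at about 100 pN.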